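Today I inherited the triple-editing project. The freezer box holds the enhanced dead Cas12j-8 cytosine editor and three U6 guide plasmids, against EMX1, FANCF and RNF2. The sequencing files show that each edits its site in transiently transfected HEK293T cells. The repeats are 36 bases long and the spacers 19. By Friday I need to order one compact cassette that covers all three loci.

My instinct is to put tRNAs between the guides, since Cas12j relies on RuvC for array processing in a tube and ours is inactivated. But that predicts cellular editing poorly. In this line, spacers separated only by repeats perform roughly like single guides, and editing survives dropping the trailing HDV ribozyme.

So I will order three repeat-spacer units and a terminator. That comes to 3 × 55, plus about seven bases for initiation and termination, or 172 before cloning ends. Two tRNAs would make it about 80% longer.

The evidence is slim, so I need replicated controls: each original plasmid and a three-plasmid mix, all with equal editor and equal total guide DNA. I will calculate array-to-control ratios at the same cytosine in each locus.

If array and mix agree within noise, I am finished. If both lag the singles, I will look at dose or editor competition. If the array alone lags, I can experiment with order, a terminal repeat or a 3′ ribozyme before internal elements. Success will not tell me what makes the guides functional.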